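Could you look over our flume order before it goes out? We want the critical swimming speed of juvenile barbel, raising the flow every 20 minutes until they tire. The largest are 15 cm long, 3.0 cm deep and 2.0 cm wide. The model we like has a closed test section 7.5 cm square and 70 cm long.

The usual check accepts any fish filling under 10% of the cross-section, but that can leave critical speed about a fifth too low, even with ample tail room. Water accelerates around the body, and confined fish resort to faster beats and bursts. The standard blocking correction recovers little of the loss.

Your largest barbel presents A = π × depth × width / 4 = 4.7 cm², blocking over 8%. For accurate speeds, order a side of √(A/0.02), rounded up to 16 cm. If that is unaffordable, 10 cm keeps blockage below 5%, a precautionary but unproven ceiling.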